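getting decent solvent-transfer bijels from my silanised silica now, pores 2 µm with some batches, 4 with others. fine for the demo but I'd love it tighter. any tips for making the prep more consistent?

Grafting variation is the likeliest cause, so I'd make one large silica batch, or pool several, and store it dispersed. Use fresh silane, fix the water content, pH, temperature and reaction time, and wash with alcohol to remove unbound silane. If you're working without surfactant, also set each batch to the same pH in water (try 7 to 8) before the final transfer into alcohol, since leftover acid lowers particle charge and can coarsen pores.

Next, measure each stock's solids content by drying an aliquot, since washing losses change your real loading. Make the precursor by mass and keep it capped, because a little evaporation shifts where it demixes. Keep the nozzle and flow rates fixed, use a fresh bath, and always image at the same depth and age.

To find the culprit, spin duplicate precursors from a good and a poor silica batch on the same day. If pore size follows the batch, it's the particles. Otherwise, look at mixing and spinning.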